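It is easy to conclude that the protein TDP43 needs to form droplets to splice RNA, since stripping aromatic residues from its disordered segments impairs both. But that also removes two tryptophans with a separate splicing role. A narrower substitution stops droplets and largely spares splicing.

Or take a fluorescent protein whose lysines are removed so that yeast cannot mark it for destruction. It accumulates badly, perhaps because it no longer folds well, making it a poor reporter. Each time, what was removed had another use.

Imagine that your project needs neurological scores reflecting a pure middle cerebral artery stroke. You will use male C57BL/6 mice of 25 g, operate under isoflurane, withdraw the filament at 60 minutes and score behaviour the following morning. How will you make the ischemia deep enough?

Most surgeons would close the common carotid, but like those residues it has another use. Around half of these animals have no basilar link to the posterior cerebral artery and supply it from the carotid. Scores could worsen through injury you never meant to study.

Closing that vessel, even briefly for the occlusion, can infarct hippocampus and thalamus and double the lesion. Your narrower substitution is a releasable tie on the pterygopalatine artery, with the common carotid left open. Pair it with a 1.5 mm coating, short enough to avoid the posterior artery, and expect flow to drop by over 80%. Since laboratories report differing results, verify the infarct's boundaries on posterior sections.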